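Only about 10 kDa is lost when amyloid precursor protein, which runs above 100 kDa, is cut free of the membrane. On a blot probed for a shared domain, released and uncut forms nearly merge. An antibody specific to the cut end is needed to pick out the released one.

Aggregated synuclein poses the problem in a centrifuge tube. Fibrils and dense non-fibrous clusters can reach the same sucrose layer, exaggerating the fibril count unless fibrils are first pelleted in plain buffer. Both measurements lump relatives together until another property is examined.

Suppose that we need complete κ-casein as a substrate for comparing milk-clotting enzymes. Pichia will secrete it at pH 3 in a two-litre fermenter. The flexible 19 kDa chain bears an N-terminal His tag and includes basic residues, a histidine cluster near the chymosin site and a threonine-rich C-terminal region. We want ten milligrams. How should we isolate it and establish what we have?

The obvious choice, nickel resin followed by a gel, seems to provide two independent properties. But a second test helps only if the relatives differ in it, and here one fragment can pass both. It would be counted as substrate just as the clusters are counted as fibrils, and we would compare enzymes on material already cut by yeast.

O-glycosylation can carry truncated casein well above the mass calculated for the whole chain. Tagless casein can also stay on nickel in 6 M guanidine, probably through the histidine cluster. Use the resin for enrichment, then examine the ends, as on the brain blot. Edman sequence each major band, the highest included, and compare anti-His with anti-casein blots for N- and C-terminally tagged versions. Begin the enzyme comparison only with material for which both ends are accounted for.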